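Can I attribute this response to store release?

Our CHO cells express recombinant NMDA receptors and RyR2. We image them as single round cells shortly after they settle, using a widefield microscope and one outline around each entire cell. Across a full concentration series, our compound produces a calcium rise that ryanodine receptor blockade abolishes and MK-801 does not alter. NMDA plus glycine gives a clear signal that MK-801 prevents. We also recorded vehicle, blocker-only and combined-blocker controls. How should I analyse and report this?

Yes, the ordinary interpretation fits. This pattern becomes misleading in branched neurons when only the cell bodies are measured. Stores can dominate the somatic signal while NMDA receptor influx, probably in dendrites, goes unseen. That situation calls for neurite measurements and a direct uptake assay. Your cells are round and each outline contains the entire cell, so no receptor-bearing compartment has been left out. Your NMDA control also shows that those outlines detect receptor influx.

You can work with the recordings you have.

1. Keep the existing outlines. Exclude cells that move, detach or saturate the detector, applying identical criteria to every treatment.

2. Subtract the intensity of a cell-free area from each frame. Average the frames before addition to obtain F₀ for each cell, then calculate (F − F₀)/F₀.

3. Extract the early response and the later level at consistent times, such as one and five minutes. Average cells within each dish, and use independent preparations as your replicates.

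4. At each concentration that gives a clear response, compute fractional block = 1 − (compound with blocker − blocker alone)/(compound − vehicle). This allows for anything the blockers do by themselves. A value near one means complete inhibition, and a value near zero means none.

5. Plot concentration against response for the unblocked, MK-801, store-blocked and combined conditions, with confidence intervals. Show the NMDA control alongside them so that readers can see that both the receptors and the antagonist worked.

If the numbers bear out your description, report that the compound's calcium rise depends on ryanodine-sensitive stores, with no detectable NMDA receptor contribution in these cells over the range tested. You need no extra masks or radiotracer experiment to support that statement.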